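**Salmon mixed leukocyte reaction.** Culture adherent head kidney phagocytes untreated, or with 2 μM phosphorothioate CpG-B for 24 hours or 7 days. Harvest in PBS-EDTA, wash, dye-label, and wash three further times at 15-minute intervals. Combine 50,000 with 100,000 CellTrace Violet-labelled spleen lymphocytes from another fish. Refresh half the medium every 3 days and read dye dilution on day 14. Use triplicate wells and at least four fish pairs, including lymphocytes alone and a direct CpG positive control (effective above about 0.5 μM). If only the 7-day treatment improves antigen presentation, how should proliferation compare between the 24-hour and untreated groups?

Let's ask what could make lymphocytes divide more in the 24-hour group without better antigen presentation. The main candidate is CpG carryover, since phosphorothioate DNA resists nucleases, sticks to cells and can directly stimulate salmon B cells.

We start at 2 μM and need about 0.5 μM in the coculture. Four washes plus labelling dilute free CpG by many orders of magnitude, so only cell-associated material is a plausible source. In an assumed 200 μL well, we would need 100 pmol from 50,000 phagocytes, or roughly a billion molecules per cell. For cells of a few picolitres, that approaches millimolar loading, all retained through the spaced washes and then released. That is implausible. Local transfer between touching cells could need less, but the washes remove readily released CpG, and much of the remainder is internalised. Medium changes further dilute anything that escapes.

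We might also get cytokines from briefly activated phagocytes supporting bystander division. However, washing removes what they have already secreted, so they would need to keep producing enough after CpG withdrawal to shift a day-14 readout. A small contribution is possible, but nothing here points to a large one.

So we expect the 24-hour and untreated groups to proliferate about equally, both showing the baseline allogeneic response, probably above lymphocytes alone. The 7-day group should show more dye dilution. We should compare within each fish pair, with phagocytes matched for total culture time, and use the direct CpG control to confirm that the responders can divide.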